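A standard inflation of isolated mouse colon is brief. Blockers of the peptide substance P leave the resulting nerve firing untouched, yet reduce it during longer, harder inflation. Probably the brief stretch releases little peptide. So an undemanding test can make a working component seem dispensable.

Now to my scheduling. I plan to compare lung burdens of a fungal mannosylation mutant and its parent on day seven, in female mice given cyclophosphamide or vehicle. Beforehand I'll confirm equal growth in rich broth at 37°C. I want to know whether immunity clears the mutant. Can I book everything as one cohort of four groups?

That booking assumes my single growth condition asks as much as the animal will. If it asks less, a weakness stays hidden. My broth is the brief inflation, and the harder one comes nightly, when mice reach about 37.8°C. A mutant can grow normally at 37°C and fail at 38°C. Cyclophosphamide can also cool mice by about a degree, so I might credit immunity with a rescue caused by cooling, even one specific to the mutant. More replicates wouldn't help.

Before booking, I'll run parent, mutant and complemented strain at 36, 37, 38 and 39°C, in broth and on agar, three times. If the mutant-to-parent growth ratio falls with warmth, I'll add drug-treated groups warmed to match controls, where a thermal rescue should disappear. Day and night core temperature readings go on the calendar either way.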